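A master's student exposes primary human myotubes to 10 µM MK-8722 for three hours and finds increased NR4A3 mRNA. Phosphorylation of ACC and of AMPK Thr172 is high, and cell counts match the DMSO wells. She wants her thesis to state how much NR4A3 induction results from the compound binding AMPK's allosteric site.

**1. Can she assign the whole increase to that binding event?**

No. This concentration can reduce mitochondrial ATP production without killing cells. AMP may then provide a second stimulus to AMPK, inflating her estimate. High phospho-Thr172 should make her suspicious, although the drug can also slow dephosphorylation of that residue.

**2. How should she choose a better concentration?**

She should treat the same myotubes for three hours across roughly 0.1 to 10 µM, keeping the medium unchanged and including phenformin to show what energy stress looks like. She should then remeasure NR4A3 at the lowest concentration that produces strong ACC and raptor phosphorylation with nearly basal Thr172. Going above about 1 µM tends to add Thr172 signal but little phospho-ACC.

**3. What if she has too few cells for a series?**

She should use 1 µM, diluting 10 mM stock tenfold in DMSO and then 1:1,000 into medium, with 0.1% DMSO as her control. This fallback has not been validated for transcription, so checking respiration in spare wells is worthwhile.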